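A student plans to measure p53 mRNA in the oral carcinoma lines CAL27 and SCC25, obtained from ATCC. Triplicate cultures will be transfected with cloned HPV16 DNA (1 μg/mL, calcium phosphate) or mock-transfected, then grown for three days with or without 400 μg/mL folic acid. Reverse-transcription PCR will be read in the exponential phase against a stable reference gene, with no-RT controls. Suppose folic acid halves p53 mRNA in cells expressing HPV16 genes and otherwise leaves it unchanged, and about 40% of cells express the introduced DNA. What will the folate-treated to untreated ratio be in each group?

If this gave a wrong answer with clean controls, I would look first at the cells' starting viral status. Neither no-RT controls nor a stable reference gene would reveal resident HPV, and if every cell already expressed HPV16 genes, both groups would give about 0.5. However, CAL27 and SCC25 are well-characterised HPV-negative lines. With ATCC stocks, you would need a mix-up or substantial contamination in your own laboratory, which is unlikely.

The other unseen step is averaging over a mixed culture. The responding 40% of cells must supply about 40% of the p53 message. HPV16 E6 does remove p53, but it acts on the protein, so it need not alter that share. Even if expressing cells contributed only 30%, or as much as 50%, the ratio would stay between 0.85 and 0.75.

Expect a folate-treated to untreated ratio of about 0.8 in the HPV16-transfected cultures of both lines, from 0.4 × 0.5 + 0.6 × 1, and about 1.0 in the mock-transfected cultures. The halving is diluted by non-expressing cells to a 20% fall, equivalent to roughly a third of a PCR cycle.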